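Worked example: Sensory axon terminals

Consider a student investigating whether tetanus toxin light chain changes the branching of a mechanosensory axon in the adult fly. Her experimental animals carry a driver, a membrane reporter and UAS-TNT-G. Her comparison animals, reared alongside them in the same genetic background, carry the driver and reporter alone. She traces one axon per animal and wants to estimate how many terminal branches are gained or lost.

The standard analysis subtracts the control mean from the toxin mean, which can mislead when the control itself alters branching. That concern arises with inactivated IMPTNT-V, which limited evidence suggests is not wholly inert, and it calls for an additional reporter-only group.

Here, however, the comparison animals already are that group, with no inactivated toxin to displace the baseline. The student should therefore take the ordinary difference in mean branch counts and attach a two-sample confidence interval. She can read it directly as the overall change associated with TNT-G expression.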